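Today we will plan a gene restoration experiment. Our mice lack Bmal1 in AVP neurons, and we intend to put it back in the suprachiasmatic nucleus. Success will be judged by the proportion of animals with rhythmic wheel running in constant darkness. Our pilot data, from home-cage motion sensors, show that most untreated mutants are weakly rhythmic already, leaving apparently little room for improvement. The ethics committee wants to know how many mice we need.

Your sample size depends on the untreated rate, and that pilot supplies the wrong one. With wheels, such mice usually begin with some rhythm and then lose it within roughly ten to twenty days of darkness. Plan for only a small minority being rhythmic late on. There may be plenty of room for rescue, though a two-week experiment could miss it.

Define the endpoint, then, as a significant chi-square periodogram in the fourth week, and score the first week identically for comparison. Inspect actograms, require enough running to score, and make sure that normal littermates pass in both weeks. Collect temperature too, so you can tell whether any benefit extends beyond running.

Now, how small is that minority? It is poorly pinned down, and experience varies among labs. Check it by running untreated mutants through your exact wheel protocol. Put their final-week fraction into a power calculation for two proportions, together with the smallest rescue worth detecting, and repeat across its confidence interval before you give the committee a number.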